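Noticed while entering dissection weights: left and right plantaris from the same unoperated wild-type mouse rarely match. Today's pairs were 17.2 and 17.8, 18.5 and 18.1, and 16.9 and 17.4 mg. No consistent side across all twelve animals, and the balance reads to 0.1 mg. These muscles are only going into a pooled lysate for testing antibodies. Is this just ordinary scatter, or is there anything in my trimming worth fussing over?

That's ordinary scatter. Your pairs differ by 0.4 to 0.6 mg, or about 2 to 3%, which is good agreement for a muscle that small. Natural asymmetry, a little tendon and surface moisture easily account for it, and having no consistently heavier side argues against a bias in your trimming. None of it matters for a pooled antibody-testing lysate, which you'll load by protein concentration anyway. Keep trimming as you are, freeze the muscles promptly, and store the lysate in single-use aliquots so every antibody sees the same material.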